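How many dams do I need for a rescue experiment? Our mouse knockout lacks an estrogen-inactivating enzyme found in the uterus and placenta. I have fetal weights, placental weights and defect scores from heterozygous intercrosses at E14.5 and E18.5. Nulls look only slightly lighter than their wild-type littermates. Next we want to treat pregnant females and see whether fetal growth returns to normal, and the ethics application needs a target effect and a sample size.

Most people would put the null-versus-littermate difference into a power calculator. That assumes the littermates are normal. With an enzyme controlling hormone exposure in the uterus and placenta, they may be growth-delayed too. Your small gap could sit on top of a large shared deficit, and a treatment that corrected that deficit could leave the gap unchanged. Establish the target first.

1. Run new intercrosses alongside wild-type × wild-type matings at both ages. Use breeders from one colony, matched for age and parity. Comparing new controls with your old litters would confound cross with date.

2. Keep nulls, heterozygotes, wild-type littermates and wild types from wild-type parents separate. Score defects blind, plot them against weight, and check for persistence near term.

3. At each age, model cross, genotype, sex and litter size, with litter random. Do not average over ages, because the direction can change.

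4. Calculate G, null minus wild-type littermate, and S, wild-type littermate minus wild type from wild-type parents. Full rescue means removing G + S. Decide what fraction would be worth detecting, and call that weight difference d.

5. For 80% power at a two-sided 5% level, start with about 16 × v/d² dams per arm. Here v is the variance across litters of the mean null weight. Dams receive the treatment, so they are the replicates. Allow extra for failed pregnancies and litters without nulls. Halving d quadruples the requirement, which is why the baseline matters so much.

6. Include treated and vehicle groups of both crosses in the rescue, so you can distinguish correction from a general effect on growth.

Evidence for such shared effects is narrow, and your line may have none. If S is close to zero with a tight confidence interval, littermates suffice for weight. Otherwise, check mating times and litter sizes, and report both baselines.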